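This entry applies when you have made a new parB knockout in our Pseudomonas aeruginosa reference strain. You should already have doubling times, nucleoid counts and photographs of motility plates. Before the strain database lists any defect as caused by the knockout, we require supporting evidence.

1. Build a sacB construct for restoring the native locus, because added copies may fail to rescue.
2. Carry on past the integrant. Even with normal ParA and ParB bands, segregation and motility can remain faulty. Evidence for this is thin, so keep yours for comparison.
3. Counterselect, then confirm loss of vector, duplication and knockout allele by PCR and sequencing, since resolution can regenerate the mutant.
4. Assay parent, knockout, integrant and revertant under matched conditions. Base the database entry on the revertant, whose recovery ties the defects to the replaced region.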